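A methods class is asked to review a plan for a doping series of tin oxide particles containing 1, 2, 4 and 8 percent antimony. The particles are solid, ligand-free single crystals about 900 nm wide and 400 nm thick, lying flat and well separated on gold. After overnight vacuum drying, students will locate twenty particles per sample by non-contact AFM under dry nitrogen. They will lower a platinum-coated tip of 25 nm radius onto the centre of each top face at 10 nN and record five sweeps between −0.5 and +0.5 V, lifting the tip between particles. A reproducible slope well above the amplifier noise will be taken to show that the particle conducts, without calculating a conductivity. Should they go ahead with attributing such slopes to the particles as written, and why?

A slope tells me that current depends on voltage, so I need to ask whether that current could bypass the particle. Direct contact with gold is the first candidate. But a tip of 25 nm radius at the centre of the face is about 900/2 = 450 nm from the edge and 400 nm above the substrate. It cannot reach around the crystal or tunnel that far, and 10 nN will not drive it through solid tin oxide.

Could the tip drag gold onto the particle or push the particle aside? Non-contact imaging and lifting between particles remove the scraping that would make either likely. Even a little transferred platinum would only enlarge the top contact. The particles are well separated, so neighbours offer no alternative path.

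A water film might carry ionic current, but overnight vacuum drying and dry nitrogen make that implausible as the source of a strong, repeatable slope. There are no ligands to conduct, nor pores to hold electrolyte. Conduction along the oxide's own surface remains possible, although that still belongs to the particle.

I then consider the electronics. Stray capacitance during a linear sweep gives an offset that reverses with sweep direction, rather than a steady slope. Instrument leakage would give the same slope regardless of contact, making it conspicuous across twenty separate landings per sample.

Contact resistance could well dominate the measurement, and would matter if the students calculated conductivities or ranked the doping levels. However, it lies in series with the particle. A poor contact can hide a conducting particle, but cannot make an insulating one pass current.

My verdict is to go ahead as written. I expect measurable slopes from most particles, perhaps with some curvature from the contacts, and I am very sure that this geometry supports the limited claim that those particles conduct.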